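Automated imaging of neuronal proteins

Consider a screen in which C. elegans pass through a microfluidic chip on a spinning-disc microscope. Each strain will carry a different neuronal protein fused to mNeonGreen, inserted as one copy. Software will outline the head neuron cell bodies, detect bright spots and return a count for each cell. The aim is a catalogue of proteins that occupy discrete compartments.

A spot detector cannot tell whether the protein or its tag made a spot. In these neurons, mNeonGreen with no partner collects in foci just under a micrometre wide in some cell bodies. Multicopy expression makes them most pronounced, but weaker foci remain with one copy. A diffuse protein could therefore enter the catalogue, however accurate the software.

Build the library with monomeric EYFP (mEYFP), confirming the A206K substitution. On its own, this tag stays diffuse even when overexpressed. The contrast is not established for fusions, so it still needs checking with the proteins being screened.

For any mNeonGreen strains retained, run a tag-only strain through the same chip and software, matching promoter, expression level, neurons and age. Sample many cells, because only some contain foci. Similar spots in this control make a hit suspect without disproving it.

Rebuild important hits with mEYFP at similar expression, even when the control looks diffuse. List an mNeonGreen hit as a possible artefact until mEYFP or antibody staining of the untagged protein also shows puncta.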